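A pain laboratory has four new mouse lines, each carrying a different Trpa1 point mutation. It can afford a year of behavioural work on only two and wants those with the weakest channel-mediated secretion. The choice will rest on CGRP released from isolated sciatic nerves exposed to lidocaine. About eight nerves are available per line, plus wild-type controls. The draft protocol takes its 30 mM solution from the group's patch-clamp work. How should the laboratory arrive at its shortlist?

Lower the lidocaine to 10 mM before using any tissue, because the whole shortlist depends on that choice.

**Question 1. Why could the draft select the wrong lines?**

At 10 mM, release needs TRPA1 and TRPV1, and losing either removes over 90% of it. At 30 mM, wild-type nerves release less, while a channel-independent route appears that draws partly on internal calcium stores. Nerves without working channels therefore release more, and the genotypes converge. The most severely affected line could look normal and be dropped. A concentration that gives good patch-clamp currents need not give channel-dependent secretion.

**Question 2. How should the measurements be made?**

Gas synthetic interstitial fluid (SIF) containing 1.5 mM calcium with carbogen. Dissolve lidocaine hydrochloride monohydrate in it at 2.89 mg/mL, or the anhydrous salt at 2.71 mg/mL, and confirm pH 7.4. Wash each nerve in SIF for 30 minutes at 32°C. At the same temperature, move it through four five-minute incubations: SIF, SIF, lidocaine and SIF. Assay CGRP by ELISA and calculate evoked release as fraction three minus fraction two. Compare each line with wild type by a Mann–Whitney test.

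Stimulate each nerve only once, since responses can desensitise, and spend all of this limited supply at 10 mM. Should extra tissue turn up, check that the solution fails in double-knockout nerves or in calcium-free SIF.

**Question 3. How do the results become a shortlist?**

Provided wild-type release is strong, favour the two lines with the largest clear reductions. Partial impairment should produce an intermediate response. Lines with almost no release may be impossible to rank against each other, and such a result cannot show that TRPV1 is intact, since losing one channel looks much like losing both. Although 10 mM separates genotypes, the evidence covers only two concentrations and five-minute exposures, so it is not a proven optimum.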